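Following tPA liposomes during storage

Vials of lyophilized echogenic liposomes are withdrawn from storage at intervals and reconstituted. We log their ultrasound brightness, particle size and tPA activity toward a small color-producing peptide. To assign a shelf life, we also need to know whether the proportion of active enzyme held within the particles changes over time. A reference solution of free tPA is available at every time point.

Track the activity that PAI-1 cannot inhibit. The gain on lysis is unreliable because trapped tPA may already be cleaving the peptide.

1. Dispense four aliquots each of sample and reference, with matching final volumes for comparison. Leave A untreated.
2. Expose C and D to 0.5% Triton X-100 for five minutes at room temperature to remove shielding.
3. Incubate B and D for five more minutes with a two- to fourfold molar excess of active PAI-1 to silence reachable tPA.
4. Dilute at least 40-fold in buffer with 1 mg/mL BSA to reach the linear range, then measure blank-corrected peptide cleavage at 405 nm.
5. Log **100 × B/A** as percent enclosed and 100 × D/C as background. Persistent activity in B is the intended readout.
6. Verify inhibition by confirming that D and the inhibited reference are near zero and that extra PAI-1 does not lower B.
7. Check whether C, corrected for Triton's effect on the reference, clearly exceeds A, since not all labs see the same behavior. If so, log 100 × [1 − (A − B)/corrected C] instead.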